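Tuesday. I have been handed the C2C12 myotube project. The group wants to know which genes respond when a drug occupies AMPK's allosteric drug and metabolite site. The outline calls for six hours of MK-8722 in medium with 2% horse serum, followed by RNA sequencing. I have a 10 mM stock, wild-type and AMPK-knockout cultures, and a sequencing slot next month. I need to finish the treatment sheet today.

Most people would start with 10 µM to be sure of activation and trust the knockout to show specificity. But that much MK-8722 can depress respiration and raise AMP, so I could be sequencing an energy-stress response too. The knockout won't separate the routes, since both run through AMPK.

So my main job is choosing the dose. I'll try 0.1, 0.3, 1, 3 and 10 µM for six hours in our horse-serum medium, alongside DMSO and phenformin as a stress reference. Then I'll blot phospho-ACC, phospho-raptor and phospho-Thr172. I want the lowest dose where both substrates respond strongly while Thr172 still resembles vehicle.

If Thr172 climbs, I should be suspicious, although the drug can also shield that site from phosphatases. Oxygen consumption would help me judge. Counting live cells would not.

Should the pilot prove impossible, I'll write down 1 µM and resist adding extra for serum binding I haven't measured. That fallback rests on short exposures with no transcriptional readout, so I would much rather check it.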